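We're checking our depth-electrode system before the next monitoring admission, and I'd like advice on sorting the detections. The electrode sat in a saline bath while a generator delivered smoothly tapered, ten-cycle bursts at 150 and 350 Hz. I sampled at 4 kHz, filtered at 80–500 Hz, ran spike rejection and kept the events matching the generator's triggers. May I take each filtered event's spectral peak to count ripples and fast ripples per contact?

A quick count from brain recordings would mislabel some gamma bursts as ripples, because brief oscillations below 80 Hz spill into the passband. That requires slower bursts to be present. Your events come from a generator at 150 and 350 Hz, comfortably inside the band, so there is no hidden lower peak to recover from the raw signal.

Go ahead with the filtered spectra. Take each maximum, label it a ripple below 250 Hz or a fast ripple otherwise, and total the two classes for every contact.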